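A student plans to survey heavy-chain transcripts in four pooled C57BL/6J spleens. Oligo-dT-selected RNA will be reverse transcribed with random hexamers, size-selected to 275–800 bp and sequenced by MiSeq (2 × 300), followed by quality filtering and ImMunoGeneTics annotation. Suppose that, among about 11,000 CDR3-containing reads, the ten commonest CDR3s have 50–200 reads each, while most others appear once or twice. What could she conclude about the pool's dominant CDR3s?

Without targeted amplification, she has only about 11,000 informative reads, so could a dominant CDR3 have been missed by chance? A sequence making up 0.5% of these transcripts should appear about 55 times, and its chance of going unseen is effectively zero. Counts of 50–200 carry sampling errors of roughly 14–7%, enough to swap neighbouring ranks but far too little to confuse them with singletons.

She can conclude that these ten are the pool's dominant CDR3s, each contributing about 0.5–1.8% of CDR3-containing transcripts above a diverse background of rare sequences. This dominance is in transcript abundance, which can reflect expanded clones or highly expressing plasma cells. The shallow depth mainly limits her description of the rare tail.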